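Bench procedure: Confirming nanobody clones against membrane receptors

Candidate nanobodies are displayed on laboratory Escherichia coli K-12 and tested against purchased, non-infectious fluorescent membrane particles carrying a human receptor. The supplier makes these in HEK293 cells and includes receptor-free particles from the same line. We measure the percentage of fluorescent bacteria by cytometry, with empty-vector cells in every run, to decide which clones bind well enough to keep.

1. Supplement PBS containing 2% BSA with 50 mM methyl-α-D-mannopyranoside. Both particle stocks carry HEK293 glycoproteins, and bacterial lectins such as FimH bind mannose despite albumin blocking. Receptor-free particles may even stick more, making good clones look nonspecific. Skip the sugar for binders that recognize mannose.
2. Equalize particle concentrations and titrate the dose, so that the stocks are compared fairly.
3. Mix each stock with 3 × 10⁷ washed display or empty-vector cells. Include sugar-free duplicates at first, because this remedy rests on limited experience with lactobacilli and may not transfer.
4. Allow 4–5 hours at 4°C as a starting point. Wash off unbound particles, fix in 4% formaldehyde, and acquire the data.
5. Check that sugar brings receptor-free binding to a similarly low level on both strains and preserves capture. If stickiness remains, vary the concentration or competitor, since lectins differ in specificity.
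6. Record all four readings and score clones as display minus empty-vector signal with receptor-bearing particles. This keeps the particle surface constant, whereas subtracting the receptor-free reading can overcorrect.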